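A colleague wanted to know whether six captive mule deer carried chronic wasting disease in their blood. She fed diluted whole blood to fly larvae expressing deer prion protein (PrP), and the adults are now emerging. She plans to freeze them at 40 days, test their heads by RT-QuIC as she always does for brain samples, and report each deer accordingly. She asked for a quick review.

Score these flies alive. Infected brain produces seeding in fly heads, but infected blood can hasten climbing loss and death while RT-QuIC stays negative, so her plan risks missing infected deer. She should feed each sample, alongside matched uninfected and known infected blood, to PrP flies and non-PrP flies with the same driver, then track climbing and deaths. A sample is presumptively positive if climbing declines significantly faster than with uninfected blood in PrP flies only. Negative fly RT-QuIC cannot overrule that. Because no cutoff is validated, positives need independent confirmation in donor material.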